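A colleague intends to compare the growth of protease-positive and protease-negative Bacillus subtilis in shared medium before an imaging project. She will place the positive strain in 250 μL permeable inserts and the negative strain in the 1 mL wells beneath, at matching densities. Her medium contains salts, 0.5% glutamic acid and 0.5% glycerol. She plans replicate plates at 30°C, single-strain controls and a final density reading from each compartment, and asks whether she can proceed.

The plan is sound. Her layout makes 80% of the starting cells non-producers, which would matter if an essential nutrient had to be released by secreted proteases. When albumin is the only nitrogen source, that share can stall both Bacillus strains for the length of a nine-day test, although it is unsettled whether the growth is lost or postponed. Results on such mixtures differ between labs, so an albumin experiment would call for producers in the large well and her own check of ratios and substrate levels, followed to plateau.

Her medium, however, supplies glutamic acid and glycerol. Both strains take these up directly, so neither relies on the enzyme for nitrogen or carbon. On these nutrients, either placement works, and the proportion of non-producers does not reduce yield. Reversing the compartments or adding a ratio series would cost plates without improving her answer.

The replicates and single-strain controls already suit the comparison she wants. She should load the plates as proposed and take her usual endpoint reading.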